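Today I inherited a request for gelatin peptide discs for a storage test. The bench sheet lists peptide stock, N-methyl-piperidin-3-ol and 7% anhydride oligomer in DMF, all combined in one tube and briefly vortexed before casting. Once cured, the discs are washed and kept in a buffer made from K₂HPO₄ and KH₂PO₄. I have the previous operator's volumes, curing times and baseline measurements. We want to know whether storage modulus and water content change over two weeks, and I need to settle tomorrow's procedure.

Seeing K₂HPO₄ on the sheet makes me check where it enters. When it is used as a concentrated base in the reaction mixture, it forms a precipitate with the dissolved peptide. If oligomer is present at that moment, cross-linking starts in an uneven mixture and the gels come out weak. That recipe calls for mixing peptide and phosphate until clear before adding oligomer.

Here, though, the reaction base is N-methyl-piperidin-3-ol. Phosphate only reaches the discs after they have cured, so it cannot disturb the mixing. I have no reason to expect a separate premix to improve these gels, and I will follow the sheet as written.

1. I will set out and label the moulds first, allowing separate replicate discs for each time point. This mixture gels within minutes, so everything must be within reach.
2. I will pipette the peptide, organic base and oligomer into one tube at the recorded volumes, handling the DMF in the fume hood.
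3. I will start the timer, vortex briefly and fill the moulds at once, keeping each batch small enough to cast while it still flows easily.
4. I will cure the discs for the established time, since neither the base nor the formulation has changed.
5. I will wash them and let them swell fully in the usual buffer.
6. I will measure the starting storage modulus with the previous operator's rheometer settings. On companion discs, I will record wet mass and dry mass, correct the latter for buffer salts and calculate water content.
7. I will repeat those measurements after one and two weeks, keeping the buffer and temperature the same.

Comparing my starting values with the existing baseline will show whether I am reproducing the routine. After that, I can read any drift larger than the scatter between replicates as a change during storage.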